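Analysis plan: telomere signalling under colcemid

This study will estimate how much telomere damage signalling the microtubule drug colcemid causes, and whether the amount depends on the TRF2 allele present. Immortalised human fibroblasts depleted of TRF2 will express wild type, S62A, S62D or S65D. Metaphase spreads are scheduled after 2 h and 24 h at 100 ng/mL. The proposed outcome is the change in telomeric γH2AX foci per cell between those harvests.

The two harvests will be reported separately, and damage before treatment will be measured in untreated interphase nuclei for every allele. The change alone is inadequate because Ser62 mutants in these cells are protective in interphase but already allow metaphase foci at 2 h. Subtracting that count would write off real loss of protection as interphase background.

All samples will be scored for γH2AX coinciding with telomeres. Unrescued depleted cells will be the positive control. Undepleted cells will demonstrate the normal 24 h increase, since overexpressed wild type suppresses it. Mutants will be compared with wild-type rescue within each assay, because nuclei and spreads resolve telomeres differently. An excess restricted to spreads will rule out the 2 h count as an interphase baseline.

Will this guarantee an estimate of the drug's effect? It dependably tests the baseline and measures damage at each harvest. Whether early Ser62 foci require arrest at all is not established. We will therefore describe them as present at 2 h, without attributing them to colcemid.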